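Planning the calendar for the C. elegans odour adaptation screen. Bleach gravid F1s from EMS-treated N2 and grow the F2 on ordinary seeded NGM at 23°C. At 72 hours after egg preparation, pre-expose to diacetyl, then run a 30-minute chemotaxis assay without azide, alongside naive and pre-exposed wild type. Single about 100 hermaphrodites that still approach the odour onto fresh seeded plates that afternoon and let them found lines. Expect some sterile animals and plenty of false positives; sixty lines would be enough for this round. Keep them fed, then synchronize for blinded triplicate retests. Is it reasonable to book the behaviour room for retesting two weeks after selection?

At 23°C, a healthy N2 generation takes about three days, so the animals you pick at 72 hours should be young adults, ready to lay. With no azide in the assay, they have no anaesthetic to recover from. Their progeny should be gravid around day three or four after selection, and the following generation around day six or seven, by which point a normal line has far more adults than you need for bleaching. For a retest on day fourteen, you would prepare eggs on day eleven.

Of course, a hundred mutagenized lines won't all grow like N2. Some will have small broods or develop slowly. But a line needing five days per generation still completes two by day eleven, and even twenty fertile offspring per animal gives roughly four hundred adults to bleach, enough to supply triplicate assays. Your selection also favours animals healthy enough to crawl to an odour within thirty minutes. The fastest lines could exhaust their plates while waiting, but you have already planned to keep them fed.

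Outright losses look tolerable too. You can lose forty of the hundred founders to sterility, injury or very poor growth and still have sixty. The temperature is within the normal fertile range, and neither diacetyl exposure nor a short spell off food should prevent most founders from reproducing. A few very sickly lines may miss the date, but this round doesn't depend on recovering every one.

Nor do the genetic differences among founders call for extra generations. An F2 picked because of a recessive mutation is already homozygous and will breed true by selfing. A dominant mutation may still segregate, but most of that line should show the phenotype. False positives will simply adapt normally in the retest, which is what it is there to find out.

Two weeks gives you time to expand and synchronize the lines, with about four days of slack for those growing normally. Go ahead and book the room.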